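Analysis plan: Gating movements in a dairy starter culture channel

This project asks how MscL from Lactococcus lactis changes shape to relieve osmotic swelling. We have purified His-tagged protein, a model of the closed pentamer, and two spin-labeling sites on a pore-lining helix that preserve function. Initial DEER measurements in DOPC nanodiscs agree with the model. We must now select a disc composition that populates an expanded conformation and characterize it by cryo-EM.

The conventional choice would be a short lipid assembled near its melting temperature, but that borrows a liposome rule that can fail in nanodiscs. E. coli MscL remains closed in thin DMPC discs and expands in long, saturated DSPC. We will therefore prioritize DSPC, assembled far below its 55 °C transition. Support comes from that one channel, and the proposed cause, too few lipids stretched across a fixed area, is unconfirmed. Imaging will depend on a successful screen.

1. We will check that several lipid rings fit around the channel within MSP1D1, since larger scaffolds may assemble less reliably.
2. DSPC and control DOPC will each be dissolved in buffer containing 20 mM cholate and 0.05% DDM. The starting molar ratio of channel to untagged scaffold to lipid will be 1:1:80.
3. After 40 minutes at room temperature, samples will receive adsorbent beads overnight at 4 °C, followed by nickel purification. We will accept modest yields, because extra warmth or lipid could conceivably reduce expansion.
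4. DEER will be recorded with reduced pump efficiency to limit multispin artifacts. Each pentameric state should contribute two distances.
5. Each measured distribution P and the simulated closed distribution Q will be scaled to unit sum. We will calculate overlap as Σ√(PQ) and earth mover's distance as Σ|F_P − F_Q|Δr, where F denotes the cumulative distribution and Δr the bin width. DSPC will advance only if independent preparations give lower overlap and greater distance than DOPC.
6. We will plan for tens of thousands of movies and classify without symmetry first, seeking flattened profiles and wider pores. Heterogeneity may allow us to place helices but not side chains.
7. Hydrogen-deuterium exchange will provide an independent test, with expansion expected to raise uptake around the pore entrance.

A widened class will be reported as expanded or possibly subconducting, given that a fully open MscL pore is nearly 30 Å across. Conclusions will apply to nanodiscs only.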